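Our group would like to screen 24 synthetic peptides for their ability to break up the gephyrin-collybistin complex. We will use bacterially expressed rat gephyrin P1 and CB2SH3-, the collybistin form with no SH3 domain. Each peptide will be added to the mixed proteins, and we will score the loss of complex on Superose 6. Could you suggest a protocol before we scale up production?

You need a complex to disrupt, and the standard gephyrin trimer pool gives none that this column detects unless lipid is present. Retain the higher oligomers (apparently about 1.2 MDa), which assemble despite looking like aggregate. Per reaction, hold 1.5 nmol of each protein in 90 µL on ice for 30 minutes. Folch lipids (1.5 nmol in dodecyl maltoside, with 0.01% detergent during chromatography) make trimers usable and give the largest signal with oligomers. Choose oligomers plus Folch, and begin screening once the peptide-free void peak clearly exceeds those of matching single-protein controls.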